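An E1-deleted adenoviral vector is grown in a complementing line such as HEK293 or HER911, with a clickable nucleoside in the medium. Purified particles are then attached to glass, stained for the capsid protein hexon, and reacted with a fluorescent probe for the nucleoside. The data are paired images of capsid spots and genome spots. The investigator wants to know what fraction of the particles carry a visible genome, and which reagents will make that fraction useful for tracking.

A specialist would notice the producer line first. A genome is visible only if the cell incorporates the analog and the probe then finds it, so, neglecting background:

Visible fraction = P(particle contains labeled DNA) × P(detection, given labeled DNA).

With the customary ethynyl analog EdC, viral DNA in HEK293 and HER911 cells stays near background despite replication. The first factor should therefore approach zero, and no improvement in staining can compensate. Kinase selectivity is a possible but unproven explanation.

To raise that factor, supply 5-vinyl-2′-deoxyuridine (VdU) at up to 50 µM from 4 hours after infection until harvest. The second factor now becomes limiting, because conventional tetrazine dyes can leave VdU undetected. Acridine orange–6-methyl-tetrazine intercalates into DNA, which greatly speeds its reaction. Apply it fresh to fixed particles at 50 µM in PBS for 4 hours at 37°C, with hexon stained in far red.

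Estimate the product as probe-positive hexon spots divided by all hexon spots, taking the threshold from identically stained unlabeled particles. Confirm incorporation on producer-cell coverslips before committing to a preparation.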